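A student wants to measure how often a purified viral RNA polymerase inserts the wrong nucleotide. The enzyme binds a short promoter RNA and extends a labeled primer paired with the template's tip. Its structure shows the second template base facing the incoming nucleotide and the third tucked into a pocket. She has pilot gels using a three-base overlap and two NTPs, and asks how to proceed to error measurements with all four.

Shorten the overlap to two, and confirm extension with all four NTPs before measuring errors. The protein fixes base 2 in the incoming nucleotide site, +1, and hides base 3. A third match therefore leaves the primer poorly seated, whatever its calculated stability. While the NTP matching base 2 is absent, weak extension remains possible. Once supplied, that NTP probably outcompetes the primer, so product can vanish without unprimed RNA appearing. Hence the starting rule: overlap equals the template position at +1. Evidence is limited, so check both primers with and without that NTP.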